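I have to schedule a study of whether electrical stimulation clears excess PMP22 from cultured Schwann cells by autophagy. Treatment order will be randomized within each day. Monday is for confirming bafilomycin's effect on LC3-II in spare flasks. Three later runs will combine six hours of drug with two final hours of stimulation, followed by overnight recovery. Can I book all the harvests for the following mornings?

Time-of-day bias is the obvious concern, but randomizing the order deals with it.

What bothers me is that the inhibitor is never observed while the treatment acts. A temporary lapse would escape both an earlier check and a later sample.

Stimulation can remove most of the LC3-II buildup that signals a bafilomycin block in SH-SY5Y cells, for reasons nobody has established. The evidence is slight, and for Schwann cells it's only a suspicion. But Monday's flasks couldn't reveal it, and markers might recover overnight, so I could wrongly call PMP22 loss autophagy-independent.

I need same-day harvests. Monday becomes a four-arm test in the PMP22-expressing cells, with vehicle or drug and sham or stimulation. I'll keep the drug present, lyse as stimulation ends, and compare its effect on normalized LC3-II between the two conditions. I'll commit to the later runs only if that rise holds under stimulation, and each will include an immediate harvest for both LC3-II and PMP22.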